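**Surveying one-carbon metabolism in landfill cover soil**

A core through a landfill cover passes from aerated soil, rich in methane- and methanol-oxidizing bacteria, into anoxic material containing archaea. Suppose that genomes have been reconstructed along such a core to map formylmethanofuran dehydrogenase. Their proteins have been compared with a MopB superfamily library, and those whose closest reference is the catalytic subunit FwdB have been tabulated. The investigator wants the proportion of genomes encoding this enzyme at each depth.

A protein can lose its metal cofactor while keeping nearly everything that a similarity search rewards. FhcB, a scaffold protein of methylotrophic bacteria, resembles FwdB in this way and can be counted as FwdB even when the library includes both. How often this happens is poorly quantified, so measure it by examining every candidate, whatever its score.

Search the nucleotide assemblies and translate entire genes, reading through selenocysteine codons. Align the products with characterized FwdB and FhcB proteins. Use a solved FwdB structure to distinguish the metal-ligating position from the iron-sulfur cysteines. Accept sequences with cysteine or selenocysteine at that site, remove those clearly lacking both, and classify incomplete or ambiguous ones as unresolved. Test these decisions against phylogeny and gene context.

At each depth, prevalence equals genomes with an accepted sequence divided by genomes examined. Present it with and without unresolved candidates, together with the share of hits removed. The ligand is required for catalysis, but does not demonstrate activity or its direction.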